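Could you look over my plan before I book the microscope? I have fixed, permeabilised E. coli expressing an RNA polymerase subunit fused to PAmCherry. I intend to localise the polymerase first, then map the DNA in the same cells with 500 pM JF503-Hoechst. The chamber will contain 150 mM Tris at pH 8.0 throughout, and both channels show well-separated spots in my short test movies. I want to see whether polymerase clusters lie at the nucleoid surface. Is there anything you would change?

Go ahead as planned. Buffer choice becomes a concern when rhodamine–Hoechst probes are imaged in PBS just because they need no switching buffer. They emit more photons per frame in 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0, with little change in binding time. Your cells, however, carry PAmCherry, which reducing buffers can impair. Thiol-free 150 mM Tris at pH 8.0 is the right choice for this pairing, and JF503-Hoechst works in it. Record both channels in that buffer, register them and measure the cluster positions.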